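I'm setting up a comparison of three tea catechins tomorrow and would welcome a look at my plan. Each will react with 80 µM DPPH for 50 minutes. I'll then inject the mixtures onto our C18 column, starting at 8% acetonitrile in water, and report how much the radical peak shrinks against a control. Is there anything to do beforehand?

Your peak will represent whatever survives both the catechin and the chromatography, because water-rich gradients also reduce DPPH. They can wipe out even 1 mM, so 80 µM is probably far too little.

First put DPPH alone through your actual method at several levels spanning 0.5 to 3 mM. Track the radical area at 517 nm relative to the reduced form's area at 330 nm. Work above where this ratio steadies, ruling out detector saturation, and increase the catechins accordingly. Begin with 2.5 mM, but let your series decide, as columns may differ.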